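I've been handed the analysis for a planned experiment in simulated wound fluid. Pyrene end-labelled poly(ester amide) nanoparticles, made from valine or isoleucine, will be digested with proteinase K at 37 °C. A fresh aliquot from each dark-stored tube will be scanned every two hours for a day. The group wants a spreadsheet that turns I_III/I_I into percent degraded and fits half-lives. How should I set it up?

Photobleaching needn't concern me, because each aliquot is illuminated only once. What gives me pause is the conversion of an environmental signal into an amount. Any such calibration needs each reading to correspond to just one stage of the process. If the response bends back, two stages share a value, and no choice of endpoints can separate them. Scaling pyrene's ratio to its final value could give me more than 100% degradation midway. Scaling to its maximum would announce completion too early, and then suggest that the particles were reassembling. Either half-life would be meaningless.

In water, that bend can really occur. The intact particles read about 0.61, close to free pyrene, and degradation raises them to 0.67–0.69. The peak arrives with substantial light scattering still present, and the ratio can then recede to around 0.65, possibly as fragments gather together. I can only suspect the same in wound fluid, whose proteins might also alter the label's surroundings.

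I'll ask for a pilot in that fluid, with medium blanks, intact particles and a control prehydrolysed in 2 mM NaOH for 24 hours at 37 °C, to establish the direction and range. I'll also ask for enzyme-free tubes and readings every few minutes early on, since a valine peak near one hour would precede our first digested aliquot. The spreadsheet will omit percentages and half-lives. It will plot each ratio minus its intact baseline and, if the pilot confirms a rise and turn, compare the polymers by time to the peak.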